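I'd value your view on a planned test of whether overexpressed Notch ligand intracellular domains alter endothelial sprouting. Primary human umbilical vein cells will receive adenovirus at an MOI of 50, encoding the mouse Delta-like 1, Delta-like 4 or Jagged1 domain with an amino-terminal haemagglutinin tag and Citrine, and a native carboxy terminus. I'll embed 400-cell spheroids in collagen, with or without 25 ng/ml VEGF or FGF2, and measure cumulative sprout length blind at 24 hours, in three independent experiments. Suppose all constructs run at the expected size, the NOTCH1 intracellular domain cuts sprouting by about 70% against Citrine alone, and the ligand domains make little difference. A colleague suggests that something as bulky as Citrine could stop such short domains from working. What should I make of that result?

Notch ligand intracellular domains are largely flexible tails that bind partners through short motifs, notably the PDZ-binding sequence at the extreme carboxy terminus. A tag there could well block function. Yours sits at the amino terminus, where the membrane anchor and a much larger ectodomain normally attach, and leaves that sequence free.

For your colleague's explanation to hold, Citrine would have to mask essential sites in all three tails or keep them out of the nucleus. Masking is unlikely with a compact, independently folding protein at one end of a flexible chain, and fusions of roughly 45 kDa can still pass through nuclear pores. The expected band sizes show that the proteins are intact. The 70% inhibition by NOTCH1 doesn't test the ligand fusions themselves, but it does show that your delivery and assay can reveal a real effect.

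I would take the result at face value: overexpressing these three domains has little effect on basal, VEGF-driven or FGF2-driven sprouting in this assay.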